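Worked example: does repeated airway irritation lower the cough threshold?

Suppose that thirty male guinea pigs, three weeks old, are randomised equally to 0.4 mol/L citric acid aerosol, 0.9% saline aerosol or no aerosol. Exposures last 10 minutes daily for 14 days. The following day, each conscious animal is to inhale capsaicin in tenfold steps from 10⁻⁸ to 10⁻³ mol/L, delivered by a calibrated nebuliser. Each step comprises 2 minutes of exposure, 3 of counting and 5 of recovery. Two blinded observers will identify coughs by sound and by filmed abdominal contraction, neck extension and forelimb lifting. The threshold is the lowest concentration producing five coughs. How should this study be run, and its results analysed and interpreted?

I first wonder whether a fortnight of acid could leave the animals sluggish or weak enough to distort the count. Cough is a brainstem reflex, though, and needs neither motivation nor locomotion. To hide its sound and abdominal contraction, an animal would have to be conspicuously ill, which is unlikely after ten minutes of exposure a day. Weights and routine observation should cover that.

Next I consider desensitisation as the capsaicin concentration climbs. Every group gets the same sequence, the lowest steps should barely activate the nerves, and the endpoint is the first substantial response. Strong desensitisation would mostly follow that response, so I doubt it would erase or reverse a group difference.

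The tenfold steps are coarse, and I expect most thresholds to fall in the top three. Still, a threefold shift would move roughly half the animals down one step. With ten per group, a large shift should show, while a subtle one could be missed.

I would run the study as planned, keeping nebuliser output and chamber airflow constant, clearing the chamber between steps, and testing about 24 hours after the last exposure with the groups interleaved. I would use the same counting window throughout, record coughs during the aerosol too, and stop at threshold or on respiratory distress. I would analyse each animal's log threshold by ordinal or interval-censored regression, retaining non-responders as above 10⁻³ mol/L. Acid versus saline is the primary comparison, and saline versus no aerosol shows the effect of the exposure procedure. The likeliest result is a lower threshold after acid with similar control groups, which I would read as cough hypersensitivity one day after repeated irritation, leaving its mechanism and persistence open.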